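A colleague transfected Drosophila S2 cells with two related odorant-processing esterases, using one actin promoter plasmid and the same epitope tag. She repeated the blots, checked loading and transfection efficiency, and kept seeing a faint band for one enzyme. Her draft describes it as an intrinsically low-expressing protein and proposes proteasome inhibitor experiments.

The conclusion is premature, because sharing a backbone does not cancel its influence. It can hamper one coding sequence far more than another without disturbing any of her controls. Before trying inhibitors, she should put both esterases into a vector with a different 5′ untranslated region, retaining tags and start codon context. She should blot all four constructs together and compare the loading-normalized weak-to-strong ratio between vectors. If it approaches one, “intrinsically” must go. If the gap remains, mechanism is worth pursuing. Too little is known to predict which she will find.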